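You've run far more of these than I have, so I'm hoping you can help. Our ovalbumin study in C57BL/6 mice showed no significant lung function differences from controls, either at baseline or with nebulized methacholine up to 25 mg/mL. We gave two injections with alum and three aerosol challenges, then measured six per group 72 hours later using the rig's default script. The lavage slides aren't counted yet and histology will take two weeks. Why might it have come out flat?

My best bet is a weakly responding strain measured too late. C57BL/6 mice develop modest hyperresponsiveness, which can fade by 72 hours, and 25 mg/mL may be too low to reveal it. Flat baselines are usual with oscillometry and partial loops, but don't establish normal compliance.

Count the lavage slides now. Plentiful eosinophils, roughly 30% or more, mean the model took, so repeat at 24 hours with eight to ten per group, extending methacholine to 50 and 100 mg/mL. Scarce eosinophils point to sensitization or challenge, so check the alum mixing and aerosol output.

Also look at the control curves. If resistance barely rose, test the rig's nebulizer, make fresh methacholine and check that the script samples promptly enough to catch the peak.

If inflamed mice still don't separate, switch to BALB/c, or try house dust mite if you need this background. Terminal full-range loops from degassed lungs can reveal hidden compliance deficits in BALB/c mice given dust mite, but would need a pilot in your model.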